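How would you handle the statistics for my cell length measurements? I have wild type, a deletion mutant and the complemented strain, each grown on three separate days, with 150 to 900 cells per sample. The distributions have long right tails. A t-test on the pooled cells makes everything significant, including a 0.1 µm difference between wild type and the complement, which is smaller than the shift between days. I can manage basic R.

Treat each day's culture as the replicate, giving three per strain. Pooling counts cells as independent experiments, which is why tiny differences look significant.

Average log length within each sample to handle the tails, then fit those nine values with `fit <- lm(meanlog ~ strain + day, data = d)`, with day as a factor to absorb the daily shifts. Get Tukey-adjusted comparisons from `confint(pairs(emmeans::emmeans(fit, "strain")))`, and exponentiate the estimates and limits to report length ratios.

Plot the sample geometric means over the individual cells, coloured by day. Judge rescue by whether the interval for complement versus wild type excludes differences you'd care about, since nonsignificance doesn't show equivalence. If filaments are the phenotype, analyse each sample's 90th percentile too. If the intervals are wide, add days rather than cells.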